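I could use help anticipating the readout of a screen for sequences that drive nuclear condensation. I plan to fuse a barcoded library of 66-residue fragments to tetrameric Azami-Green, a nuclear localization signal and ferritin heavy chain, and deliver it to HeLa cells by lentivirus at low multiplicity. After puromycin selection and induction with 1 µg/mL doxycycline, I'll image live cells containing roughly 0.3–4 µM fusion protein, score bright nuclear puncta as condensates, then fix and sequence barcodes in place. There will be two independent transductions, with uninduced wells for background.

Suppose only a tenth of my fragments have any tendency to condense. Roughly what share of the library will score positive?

The expected share would be about a tenth if the fusion protein stayed dispersed until a fragment made it condense. Following the protein from translation tests that assumption. Each chain carries two separate assembly domains: ferritin heavy chain, which forms a 24-subunit cage, and Azami-Green, which forms tetramers. Every cage therefore displays 24 Azami-Green subunits, each needing three partners. Any tetramer completed with subunits from another cage joins those cages together, allowing a network to grow with no contribution from the fragment.

Tetramers might instead close within a single cage, helped by the high local concentration. That would have to happen almost perfectly, however, because only a few outward links per cage are enough to build a network, and nothing in the design ensures the necessary geometry. Dilution offers little protection. At 0.3–4 µM fusion protein, equivalent to roughly 12–170 nM cages, both tight assemblies should form readily, and nuclear import gathers them in the compartment being scored. Some material may cluster before import and remain in the cytoplasm, while the rest should produce bright nuclear puncta.

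The image analysis will count those puncta as condensates, and sequencing will correctly assign them to fragments that did nothing to cause them. Uninduced wells contain too little protein to reveal the source of the artifact, and both transductions will reproduce it.

Most of the library, probably close to all adequately expressed members, should therefore score positive, far above 10%. Negatives will mainly be fragments that lower expression, disrupt import or hinder assembly. The remedy is to replace tetrameric Azami-Green with monomeric Azami-Green or mEGFP, leaving ferritin as the only multimerizing domain. Before the library is built, fragment-free and inert-fragment constructs should be shown to remain diffuse across 0.3–4 µM, with a known condensing sequence forming puncta.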